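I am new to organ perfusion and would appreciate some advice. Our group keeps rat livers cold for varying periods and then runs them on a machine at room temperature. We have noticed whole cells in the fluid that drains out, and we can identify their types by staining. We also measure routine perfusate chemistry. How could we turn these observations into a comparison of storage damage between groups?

Build the comparison on cells that accumulate throughout recirculation. It is natural to assume that the earliest drainage holds everything storage has loosened, but severely injured livers deliver intact hepatocytes later. Their early hepatocyte share can be close to an order of magnitude below that of moderately injured livers.

Run each organ at 21 °C with the same pressure limits. Set aside the first 100 ml, circulate about 400 ml for three hours, and harvest the mixed fluid before adding any fresh flush. Spin at 200 g and stain within an hour. Treat whole nucleated cells that carry ASGR1 but lack CD45 and SE1 as presumed hepatocytes. Report their number and their percentage of all nucleated cells. A higher percentage points to a more injured group.

Use your chemistry as a check. Early drainage with few hepatocytes but high potassium and aspartate aminotransferase suggests severe damage.

Support is limited and provides no viability cutoff. If your protocol differs, pilot early, recirculated and final fractions from fresh, moderately injured and severely injured livers, and keep a fraction that orders all three correctly.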